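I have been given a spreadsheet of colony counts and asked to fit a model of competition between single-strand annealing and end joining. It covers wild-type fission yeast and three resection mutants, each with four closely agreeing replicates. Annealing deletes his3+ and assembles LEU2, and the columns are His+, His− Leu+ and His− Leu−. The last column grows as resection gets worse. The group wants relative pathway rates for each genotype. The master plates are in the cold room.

First I need junction sequences from the His− Leu− colonies, because that column has no pathway until I have them. Cells can complete annealing yet fail to grow on the replica. If I enter them as end joining, the fit could manufacture a rising end-joining rate, and the tight replicates would only repeat the bias.

I will take 20 per genotype off the nonselective masters, with parental and Leu+ controls. Complete LEU2 lacking the intervening segment counts as annealing, end joining requires its own junction, and failed reactions remain unresolved. Each genotype gets its own annealed fraction, f, since too little is known to borrow a value. My model input becomes (His− Leu+ + f × His− Leu−) / total, corrected for uninduced background, and I will carry the binomial uncertainty in f through the fit.

Rates also need timing data. I will request junction qPCR normalized to each strain's 24-hour value, together with cutting curves, since slow cutting also postpones product. If the junctions are normal but late, I should be modeling delayed annealing.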